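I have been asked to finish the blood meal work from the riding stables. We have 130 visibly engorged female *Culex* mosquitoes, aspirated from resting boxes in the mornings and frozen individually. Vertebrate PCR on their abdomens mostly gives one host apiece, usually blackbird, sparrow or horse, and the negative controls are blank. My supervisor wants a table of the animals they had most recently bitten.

These signals come from blood that a female drew as an adult and was still digesting when we caught her. She breaks it down in the gut lumen within a few days, and the host DNA becomes undetectable on about the same timescale.

Is there an older meal I could mistake for it? There would be in questing adult ticks, whose gut cells can retain larval host DNA through two molts. In laboratory-fed ticks it can be seen about as often as the nymphal host, so one host cannot be dated and two may both be real. That evidence is slight and mixed between labs, and I would verify it with ticks of known diet before such a project.

But these are mosquitoes, whose larvae take no blood, and each abdomen holds a fresh meal. I will assign each identification to recent feeding, as usual. I will check any mixtures for contamination or interrupted feeding, count each host once per mosquito, and divide by all host detections to make the table.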